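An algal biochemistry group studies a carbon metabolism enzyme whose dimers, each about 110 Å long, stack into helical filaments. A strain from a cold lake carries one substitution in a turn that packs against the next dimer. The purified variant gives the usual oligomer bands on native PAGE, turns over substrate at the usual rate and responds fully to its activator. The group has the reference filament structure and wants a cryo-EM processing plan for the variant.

Most people would reuse the helical workflow, since the biochemistry is unchanged. Consider, however, how each signal arises.

Let f be the fraction of subunits in filaments. The measured specific activity is v = f × v(filament) + (1 − f) × v(dimer). If the two forms work about equally well, f cancels, and even complete disassembly leaves v unchanged. The same algebra applies with activator. Activity tracks assembly only when the rates differ, as when catalysis requires polymerization.

A native gel records what holds together during electrophoresis. It can expose a clear shift to dimers, but oligomer bands do not demonstrate long filaments in ice. Weak contacts might fail on dilution or freezing, although that explanation is untested.

These data therefore allow f to be near zero on the grid, where a tracer would miss nearly everything. The plan must rest on other evidence.

1. Locate the residue in the filament. Count it as interfacial if it reorients on assembly or supports backbone contacts, even outside the main assembly loop. This turn qualifies.

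2. Measure ΔTm = Tm(variant) − Tm(wild type), including a nonpolymerizing control if available. If heat relieves autoinhibition, compare half-activation temperatures after preheating too. Lower values strengthen the warning but provide no cutoff, because a destabilized domain also lowers them.

3. Since a contact is altered, blob-pick dimers first. A box of 1.5–2 times 110 Å spans 165–220 Å. Add a larger pick for dimer pairs and impose no helical symmetry.

4. Inspect raw images and reference-free classes, adding tracing only if filaments appear. Check any absence against wild type frozen at matching concentration in matching buffer. Mass photometry or a concentration series helps separate weak association from grid damage.

5. Test solubility with each ligand, then screen that condition separately.

Imaging support for this approach is preliminary, so let the algal grids establish the actual populations.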